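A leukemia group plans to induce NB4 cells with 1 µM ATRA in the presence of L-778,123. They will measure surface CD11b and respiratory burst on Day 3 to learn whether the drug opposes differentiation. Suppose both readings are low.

How do these signals arise?

Both require steps beyond transcription. In HL60 cells given 5 µM ATRA, continuous L-778,123 suppresses both despite strong granulocytic mRNA induction.

Does that carry over to NB4?

That is unproven, as is the HL60 washout response, in which markers and burst develop but nuclei stay unlobulated.

Where should they start?

They should measure Day 3 ITGAM, ITGB2 and JAML mRNAs against untreated, drug-only and ATRA plus vehicle controls. They should also remove both compounds from parallel cultures at 24 hours and compare Day 3 markers and burst with an ATRA-only pulse before calling a block.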